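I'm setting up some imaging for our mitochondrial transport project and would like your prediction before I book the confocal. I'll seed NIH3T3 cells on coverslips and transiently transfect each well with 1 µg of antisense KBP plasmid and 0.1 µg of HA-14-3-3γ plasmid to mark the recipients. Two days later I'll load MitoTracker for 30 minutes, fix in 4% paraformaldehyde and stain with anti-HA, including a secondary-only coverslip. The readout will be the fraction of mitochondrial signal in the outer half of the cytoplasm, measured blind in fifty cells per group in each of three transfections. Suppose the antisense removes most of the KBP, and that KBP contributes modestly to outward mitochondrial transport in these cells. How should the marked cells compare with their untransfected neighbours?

Let's draw a cell with microtubule plus ends at the edge, kinesins carrying mitochondria outward and dynein bringing them back. If we weaken the outward arm modestly, the balance moves inward, and two days gives ample opportunity for redistribution under your assumed knockdown.

Now we go through what else the marked cells receive. The marker deserves a look, because 14-3-3γ binds many phosphoproteins, including some motor and adaptor proteins, and could conceivably cluster mitochondria itself. To do that, it would have to disturb an already abundant endogenous 14-3-3 pool. At 0.1 µg, about a tenth of the DNA, that is unlikely in most cells, though the very brightest could be exceptions. The HA tag adds little, and the transfection reagent bathes the neighbours too. A well with empty vector plus marker would cheaply cover both the marker and the DNA load, but I would expect it to look much like untransfected cells.

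Next we take the dye and processing. MitoTracker uptake can depend on membrane potential, but our readout is a fraction within each cell, so overall brightness cancels. We would need selective dimming of peripheral mitochondria in the recipients, and nothing here suggests that. Paraformaldehyde and the permeabilisation needed for anti-HA act on both groups on the same coverslip. We just need a fixable dye, such as Red CMXRos, because MitoTracker Green is poorly retained.

So we should expect the HA-positive cells to have a modestly lower fraction of mitochondrial signal in the outer half of the cytoplasm, with mitochondria sitting somewhat closer to the nucleus. The two distributions should overlap considerably, and wholesale collapse is unlikely. The tenfold excess of antisense plasmid means that nearly all marked cells will carry it, while a few unmarked recipients among the neighbours may slightly shrink the difference. It is reasonable to book the confocal.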